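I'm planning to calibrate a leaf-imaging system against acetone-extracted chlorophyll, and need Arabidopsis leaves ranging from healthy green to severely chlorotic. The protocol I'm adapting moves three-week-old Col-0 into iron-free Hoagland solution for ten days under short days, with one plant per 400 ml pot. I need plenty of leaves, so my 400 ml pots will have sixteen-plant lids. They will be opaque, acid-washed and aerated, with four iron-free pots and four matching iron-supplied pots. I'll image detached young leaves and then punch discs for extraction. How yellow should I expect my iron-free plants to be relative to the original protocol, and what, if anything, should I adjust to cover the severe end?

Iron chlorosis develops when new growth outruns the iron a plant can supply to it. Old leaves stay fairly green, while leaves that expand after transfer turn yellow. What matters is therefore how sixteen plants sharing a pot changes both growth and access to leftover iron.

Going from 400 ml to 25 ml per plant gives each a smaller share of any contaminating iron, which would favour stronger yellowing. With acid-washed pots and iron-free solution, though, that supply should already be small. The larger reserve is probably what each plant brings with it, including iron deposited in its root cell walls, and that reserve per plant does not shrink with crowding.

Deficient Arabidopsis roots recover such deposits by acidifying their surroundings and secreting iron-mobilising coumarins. Whether sharing those secretions outweighs sharing the trace iron is something I can't work out from your description. Nor is iron necessarily what decides it, because 25 ml per plant also means a much smaller ration of everything left in the recipe.

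Only experimental results suggest the direction: in iron-free hydroponics, Arabidopsis can become greener as density rises, apparently partly because manganese and zinc build-up contributes to the chlorosis and crowded plants take up less of each. This has not been tested widely, but your sixteenfold cut in solution per plant is just the kind of change it concerns. Your leaves will probably be less yellow than the original protocol's, and extra mildly chlorotic leaves cannot replace severe ones.

I would add several single-plant, iron-free 400 ml pots, with both metals at full strength, and take their youngest punchable leaves for the bottom of the curve. Use the crowded iron-free and iron-supplied pots for the middle and top. Extract a few discs from each density before the main harvest to check that you have the range you need.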